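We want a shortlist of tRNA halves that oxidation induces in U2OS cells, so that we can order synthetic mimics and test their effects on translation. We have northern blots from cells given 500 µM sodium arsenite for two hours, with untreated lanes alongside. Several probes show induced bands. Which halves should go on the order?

Work out the selection rule from how a band arises. First, angiogenin and related RNases must leave their inhibitor, RNH1, and nick tRNA. Second, the nick must persist, and the ligase RTCB probably reseals it. Roughly,

halves ≈ tRNAs nicked × fraction left unrepaired.

Arsenite raises only the first factor, and does so even with the antioxidant N-acetylcysteine (NAC) present. Your bands therefore cannot yet be credited to oxidation. Hydrogen peroxide inhibits RTCB without detectably releasing RNases, leaving few nicks to preserve. Menadione raises both factors, and NAC abolishes its effect.

It follows that the shortlist needs new blots:

1. Treat for two hours with vehicle, 5 mM NAC, 100 µM menadione, or menadione plus NAC.
2. Probe your candidates, along with precursor tRNA-Tyr fragments, which signal RTCB inhibition.
3. Keep halves that menadione induces and NAC removes.
4. Confirm with a non-thiol antioxidant, since NAC can react with menadione directly.

Findings differ among laboratories, so verify this pattern in your own cultures before paying for mimics.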